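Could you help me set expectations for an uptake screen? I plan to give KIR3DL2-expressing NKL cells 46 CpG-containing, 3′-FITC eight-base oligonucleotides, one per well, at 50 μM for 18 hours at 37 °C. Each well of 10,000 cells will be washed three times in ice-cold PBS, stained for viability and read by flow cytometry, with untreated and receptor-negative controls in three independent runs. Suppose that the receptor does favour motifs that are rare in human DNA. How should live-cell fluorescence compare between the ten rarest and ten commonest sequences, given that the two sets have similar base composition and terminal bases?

KIR3DL2 binds CpG oligonucleotides at the cell surface and carries them into endosomes, so fluorescence after washing reflects receptor-mediated uptake on top of background pinocytosis. Fluorescein is bulky beside an eight-base oligonucleotide and could affect binding, but to distort your comparison it would have to favour one set systematically. With the same tag at the same end, similar neighbouring bases and ten sequences averaged per set, that is unlikely.

The ten rarest sequences should therefore give higher average live-cell fluorescence than the ten commonest, probably with some overlap between individual sequences. Both sets should exceed untreated cells, and the gap between them should largely disappear in receptor-negative cells.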